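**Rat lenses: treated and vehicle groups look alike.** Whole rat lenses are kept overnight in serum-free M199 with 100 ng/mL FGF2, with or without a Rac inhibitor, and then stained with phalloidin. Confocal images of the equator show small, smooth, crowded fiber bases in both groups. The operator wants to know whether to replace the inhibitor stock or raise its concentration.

FGF suppresses the Rac-dependent protrusions at fiber bases, so a medium rich in it can leave a Rac inhibitor little to remove. Intact mouse lenses stay near normal for a day with only about 1 ng/mL FGF2, and even 5–25 ng/mL smooths and crowds their tips. The 100 ng/mL figure belongs to explant differentiation.

The mouse evidence is largely qualitative, and the dose is not established for rats, so calibrate it before changing the drug.

1. Culture rat lenses for 24 hours in vehicle medium with 0, 0.5, 1 and 5 ng/mL FGF2.
2. Fix additional lenses straight after dissection, stain all groups alike, and align the images at the equatorial fulcrum.
3. Choose the dose that best matches the fresh tissue. Spikes and stress fibers among the youngest, hexagonal bases suggest too little FGF2. Compressed tips and lost posterior lamellipodia suggest too much.
4. Retest the inhibitor in that medium, below its toxic concentration.

Simply adding more drug risks damage. In mouse lenses, NSC23766 is usable at 100 µM but distorts fibers at 200 µM.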